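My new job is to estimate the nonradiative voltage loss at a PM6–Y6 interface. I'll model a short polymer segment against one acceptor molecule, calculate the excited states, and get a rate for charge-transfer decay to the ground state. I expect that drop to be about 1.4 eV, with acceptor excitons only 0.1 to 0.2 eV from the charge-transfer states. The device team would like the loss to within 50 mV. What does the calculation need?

Most people would reach for two-state fragment charge difference, pairing the ground state with each charge-transfer state. With excitons this close, I shouldn't accept that unchecked. A crowded donor–buckybowl complex can show recombination couplings up to roughly a hundred times larger by that route than by the multistate one, despite a wide gap.

The loss changes by (kT/e) ln(k₁/k₂) when nonradiative decay dominates and all else is fixed. Even a tenfold coupling change, meaning a hundredfold rate change, is worth about 120 mV at room temperature. Different groups get different results, though, so I need my interface's own numbers.

I'll form the donor-minus-acceptor charge matrix over the ground state, low excitons and charge-transfer states, then diagonalize it. Next I'll transform the Hamiltonian, rediagonalize within the sets having charge eigenvalues near 0 and ±2, and read off the couplings between sets. A handful of extra states will test stability.

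This won't tell me which scheme is right. If they differ beyond our tolerance, I'll lead with the multistate estimate and give the team the full voltage range.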